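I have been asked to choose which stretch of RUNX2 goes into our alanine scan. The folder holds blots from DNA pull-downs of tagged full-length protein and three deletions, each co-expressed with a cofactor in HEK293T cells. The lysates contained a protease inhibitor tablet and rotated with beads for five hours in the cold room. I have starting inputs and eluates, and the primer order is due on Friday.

Before picking the deletion with the faintest cofactor band, I need to know that it lasted five hours. Truncation can expose a degradation signal, and the tablet barely inhibits the proteasome. Inputs taken beforehand would look fine, and I could end up scanning an irrelevant region.

I'll pilot fresh MG-132 at 20 µg/mL against DMSO, keeping the tablet in both. I'll blot whole reactions, beads included, for the tag and cofactor at zero and five hours. Final signal divided by starting signal should be near one for each protein. That dose rests on thin evidence from one Oct4 deletion, so my pilot decides whether RUNX2 needs it. If it does, every lysate, control and binding buffer gets it in the repeat. If loss persists, I'll shorten binding.

I must also confirm that our DNA site supports recruitment, and allow for constructs changing cofactor abundance. I'll calculate bound over input cofactor, subtract the cofactor-only ratio, and compare at similar bait recovery. Only a deletion that survives and still recruits poorly justifies primers.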